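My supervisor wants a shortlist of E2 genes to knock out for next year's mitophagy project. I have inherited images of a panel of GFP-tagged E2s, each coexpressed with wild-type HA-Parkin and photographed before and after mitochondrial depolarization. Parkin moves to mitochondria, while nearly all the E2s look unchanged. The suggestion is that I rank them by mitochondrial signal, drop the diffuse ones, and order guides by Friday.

A quick ranking would discard real partners, because an E2 can bind Parkin too briefly for its GFP fusion to accumulate. I need to trap the interaction before choosing genes.

I will coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. The mutation prevents ubiquitin transfer. With GFP or HA it would also cripple recruitment, but self-associating tags such as Ash, or even GST, let dead Parkin gather on existing phospho-ubiquitin without ubiquitination feedback. Multivalent binding then holds the E2 in foci.

Each E2 must keep its catalytic cysteine, since loaded ubiquitin stabilizes binding, and lose any transmembrane anchor that could distort organelles. For each cell, I will divide green intensity overlapping a mitochondrial marker by total green intensity. I need images before and after depolarization, because some fusions start out punctate or nuclear. Azami-Green alone and UBE2L3 F63R will be my negatives.

Some binders support little ubiquitination. Before ordering guides, I will verify E2 loading and test hits with active Parkin on isolated damaged mitochondria across tenfold enzyme dilutions.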